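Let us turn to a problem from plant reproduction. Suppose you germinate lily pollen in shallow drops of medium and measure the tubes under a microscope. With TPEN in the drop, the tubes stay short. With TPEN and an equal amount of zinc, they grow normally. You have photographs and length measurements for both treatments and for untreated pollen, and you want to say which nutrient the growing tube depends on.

Most of you will answer zinc. But think about what that zinc did: it filled the chelator. An empty TPEN molecule can also take Cu(I), and in a drop exposed to air, oxygen turns that into Cu(II), which TPEN grips far more tightly. This trap can drain even firmly held copper. Fill TPEN with zinc and you close the trap, so the tubes recover whichever metal they needed. We know this chemistry from buffer, and pollen needs its own test.

So set up four drops together: vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). PSP-2 crosses membranes and selectively binds Cu(I). First find doses the pollen survives, including for the loaded complex, and check metal loss by elemental mass spectrometry if you have enough material.

Short tubes with PSP-2, but normal ones with its loaded form, implicate copper. Normal tubes despite confirmed copper loss favor zinc, though manganese and iron remain possible, so follow up with zinc imaging. And if a loaded chelator stunts growth, suspect something other than metal removal.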